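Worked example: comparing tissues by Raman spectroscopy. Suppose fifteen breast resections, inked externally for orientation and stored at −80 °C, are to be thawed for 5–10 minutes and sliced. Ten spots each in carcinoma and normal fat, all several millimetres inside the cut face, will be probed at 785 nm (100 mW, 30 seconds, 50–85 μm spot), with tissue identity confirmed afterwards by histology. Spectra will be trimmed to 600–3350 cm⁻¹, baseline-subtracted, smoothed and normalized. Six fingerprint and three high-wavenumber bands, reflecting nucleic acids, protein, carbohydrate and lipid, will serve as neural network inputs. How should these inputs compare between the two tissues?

I picture a cell in this tissue losing its blood supply, freezing and then briefly thawing. Ice ruptures its membranes and enzymes resume work, but its bulk protein, nucleic acid and triglyceride remain. Those supply the bonds I'm measuring, and ten minutes is far too short to consume them. Slicing could smear some fat onto carcinoma, narrowing the contrast at occasional spots without reversing it overall.

Next, each spot receives 100 mW for 30 seconds. Ink could absorb strongly, fluoresce and burn, but it is millimetres away. Unpigmented tissue absorbs weakly at 785 nm, so I expect mild warming and drying, mainly affecting the water signal. Erasing the contrast would take something closer to charring.

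I therefore expect clearly different inputs. Fat should be dominated by lipid bands near 1300, 1440, 1745 and 2850 cm⁻¹. Carcinoma should show weaker lipid features and relatively stronger nucleic acid signal near 785 cm⁻¹ and protein signals near 1004, 1250 and 2930 cm⁻¹, with a broader band around 1660 cm⁻¹. Carbohydrate contributions should be relatively higher too, though overlap makes them less distinctive. After normalization these are relative differences, and the higher 2930-to-2850 ratio in carcinoma should be among the clearest.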